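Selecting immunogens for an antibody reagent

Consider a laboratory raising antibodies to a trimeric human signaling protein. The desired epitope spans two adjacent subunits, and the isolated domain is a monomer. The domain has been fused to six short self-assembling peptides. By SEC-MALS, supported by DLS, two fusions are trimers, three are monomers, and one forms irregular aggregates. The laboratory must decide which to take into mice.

The laboratory should select by oligomeric state and take the two trimers forward for confirmation.

Sizing is sometimes a poor gatekeeper. When each subunit carries the complete epitope and the peptide serves only to strengthen the response, a seemingly monomeric fusion may be an excellent immunogen and deserves testing. In this project, however, the epitope spans neighboring subunits. A lone subunit does not display it, and high titers against the rest of the domain would not supply the intended reagent. Assembly is thus a legitimate entry requirement, and the ordinary procedure applies.

First, check purity, solubility and yield. Remove the aggregated preparation, along with any that cannot be made cleanly in sufficient quantity.

Second, establish stoichiometry. Divide the molar mass from SEC-MALS by the calculated mass of one fusion chain. The ratio should stay close to three across the peak. Repeat the measurement in the immunization buffer, as near the dosing concentration as practical, and use DLS to check for larger aggregates. Collect the trimer fractions and set the three monomeric constructs aside.

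Third, verify the interface. A peptide can tether three domains without arranging them correctly, so test binding to a receptor or antibody that recognizes only the native trimer. Use the native protein as the positive control and the isolated domain as the negative control.

Fourth, immunize with the constructs that pass. Include the unfused domain, with identical boundaries, at the same dose and in the same adjuvant. If only one of two equally good trimers can be tested, choose the smaller or better shielded scaffold to limit antibodies against it.

Finally, measure titers against the native trimer, the isolated domain and the scaffold. Deplete the sera with monomeric domain and test what still binds the native trimer. The preferred immunogen is the one that raises the most of this trimer-specific activity.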